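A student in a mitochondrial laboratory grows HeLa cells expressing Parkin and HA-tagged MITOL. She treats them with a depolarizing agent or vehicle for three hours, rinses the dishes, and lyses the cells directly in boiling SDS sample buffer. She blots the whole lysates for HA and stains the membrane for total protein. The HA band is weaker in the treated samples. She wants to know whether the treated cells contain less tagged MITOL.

**1. When can sample preparation misrepresent MITOL?**

During detergent-free fractionation, it can detach from mitochondria and appear cytosolic, possibly because the ATPase p97 keeps extracting it after lysis.

**2. Could that explain her weaker band?**

It could not. Boiling SDS denatures p97, and her whole lysates contain both membrane-bound and soluble MITOL. Her buffer needs no p97 inhibitor.

**3. How should she proceed?**

She should divide each unsaturated HA signal by its lane's total protein and compare conditions across independent replicates. A consistent decrease means that treated cells contain less tagged MITOL relative to total protein.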